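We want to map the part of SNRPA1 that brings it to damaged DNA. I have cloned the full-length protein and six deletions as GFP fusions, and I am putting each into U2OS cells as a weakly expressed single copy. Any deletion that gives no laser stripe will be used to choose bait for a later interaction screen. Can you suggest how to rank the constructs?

Establish a full-length stripe before ranking anything. At low expression, SNRPA1 appears largely occupied in splicing, so even intact protein may look negative, while a deletion that frees it could look better. Compare vehicle with an hour of 50 μM DRB or, separately, 100 nM spliceostatin A, and try two- to fourfold higher expression. Where full-length protein responds, rank constructs at matched brightness by background-subtracted track fold change divided by nuclear fold change. Check mobility by photobleaching before attributing differences to binding. Your map will apply to those assisted conditions.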